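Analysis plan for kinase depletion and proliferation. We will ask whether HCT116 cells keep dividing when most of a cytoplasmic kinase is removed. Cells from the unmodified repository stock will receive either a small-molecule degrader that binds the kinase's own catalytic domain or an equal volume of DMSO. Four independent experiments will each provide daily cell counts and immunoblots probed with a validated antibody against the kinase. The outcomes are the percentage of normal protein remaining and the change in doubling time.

A treated-to-control ratio gives the fraction of normal protein only if the control expresses that protein normally. This can fail when depletion requires a tag or regulatory cassette at the gene, since the insertion may alter expression by itself. Such designs need a comparison with the unedited parent, using an assay independent of the tag. Here the degrader acts on the native kinase in unmodified cells. The DMSO arm is therefore the wild-type reference, and the standard two-arm analysis will be used.

Bands will be quantified within the linear range of detection and normalised to total protein in the lane. For each experiment, the percentage remaining will be 100 × degrader signal / DMSO signal. We will report the geometric mean of the four values, with a 95% confidence interval calculated on the log scale.

Doubling time will be ln(2) divided by the slope of the natural log of cell count against time during exponential growth. Arms will be paired by experiment, and their difference will be reported alongside the percentage of normal kinase remaining.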